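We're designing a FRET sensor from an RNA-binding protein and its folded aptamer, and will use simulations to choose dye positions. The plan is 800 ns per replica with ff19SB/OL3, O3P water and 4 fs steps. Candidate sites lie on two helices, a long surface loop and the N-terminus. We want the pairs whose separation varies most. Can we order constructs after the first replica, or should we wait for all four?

Your ranking rewards large motion, and repeats will all share whatever bias produces it. If a solvent model draws a chain outward more than its internal attractions can resist, the loosest parts may wander in every run. Agreement among replicas would then show only that the error is reproducible.

Here the loop and N-terminus would probably top the list. You could spend weeks purifying and labeling constructs to detect excursions that the real complex never makes.

That risk is concrete with your settings. O3P paired with ff19SB/OL3 can disorganize the protein within hundreds of nanoseconds, beginning in just those regions, although the imbalance I described is only a probable explanation.

Schedule the order after a comparison in fixed-charge water. Run about four 500 ns replicas of ff19SB/OL3 in OPC and four of ff14SB/OL3 in SPC/E, each with matching ions, and then extend. Monitor the interface and the aptamer's tertiary contacts all the way, because OPC can disrupt both as runs approach and pass a microsecond. Calculate RMSD separately for protein and RNA, and view the frames behind each large distance change. Order the pairs that move in both models while the folds and interface remain intact.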